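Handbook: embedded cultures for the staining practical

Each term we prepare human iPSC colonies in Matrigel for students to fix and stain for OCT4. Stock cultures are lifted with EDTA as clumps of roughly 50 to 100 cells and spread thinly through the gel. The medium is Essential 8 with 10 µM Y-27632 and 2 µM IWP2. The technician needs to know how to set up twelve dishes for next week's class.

Rewriting this recipe just because it pairs E8 with Matrigel would probably add a needless supplement. Y-27632 falls short when sparse single cells are embedded without albumin, and those cultures call for 1% serum albumin alongside it. These cells go in as clumps and keep their neighbours, so follow the ordinary routine.

1. Resuspend the fragments gently in the listed medium, because hard pipetting breaks the cell contacts that support survival.
2. Combine 100 µL suspension with 100 µL cold Matrigel per dish. Keeping it cold prevents premature gelling.
3. Incubate at 37°C for 30–60 minutes before adding 3 mL medium, so that the drop stays intact.
4. Include IWP2 at every feed to limit mesodermal differentiation.
5. Inspect the dishes the next morning to confirm that the clumps are healthy, and fix on days 4–6, before they become crowded.

If the class ever switches to single cells, test albumin side by side with the current recipe first, as reports of its benefit differ among labs.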